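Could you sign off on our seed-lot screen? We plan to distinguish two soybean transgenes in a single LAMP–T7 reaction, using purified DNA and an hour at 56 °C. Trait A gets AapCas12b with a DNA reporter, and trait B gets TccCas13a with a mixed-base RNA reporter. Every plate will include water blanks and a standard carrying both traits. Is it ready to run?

Your controls have both detectors off or both on. When detectors share a vessel, one may trigger the other's readout, and controls like these will look perfect whether it does or not. Only switching one on by itself exposes the connection.

Here, trait A activates a nuclease that is surrounded by trait B's reporter. Any cutting of that reporter would make a lot carrying only A appear to carry both, and you might reject good seed.

That can happen, because activated AapCas12b cuts many RNA reporters, including the mixed-base one, while sparing poly(U). Labs differ, for unknown reasons, on whether false signals follow in one tube. Before screening, therefore, run the full mixture with no target, each trait alone, and both. Abundant A alone must leave the RNA channel at baseline. If it does, go ahead.

If the channel rises, and still does so with Cas13a omitted, TccCas13a is suitable only for an internal control. Move trait B to HheCas13a with 1 µM poly(U) reporter, once primer and guide screening has shown that it gives a usable one-pot signal.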